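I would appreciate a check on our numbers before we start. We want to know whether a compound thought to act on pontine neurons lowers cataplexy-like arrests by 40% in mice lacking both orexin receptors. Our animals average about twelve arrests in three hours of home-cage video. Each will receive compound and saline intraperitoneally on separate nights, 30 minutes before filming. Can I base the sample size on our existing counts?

Yes, use your existing rate of twelve and run an ordinary crossover. Baseline counts become misleading when mice are cannulated in the pons and infused shortly before recording, which can remove about 95% of arrests even with vehicle. Your doses are intraperitoneal, and saline by that route leaves arrests near baseline, so you have ample room to see a decrease.

1. Calculate the starting sample size. For 80% power at a two-sided 5% level, n = 7.85 × [1/m + 1/(Rm)] / (ln R)². Here m is the expected saline count per mouse across its sessions, and R is the ratio of the drug rate to the saline rate. With m = 12 and R = 0.6, this rounds up to seven mice.

2. Allow for variation between nights. Seven is a minimum, because the formula includes only counting noise. Estimate the extra variability from repeated baseline videos, simulate negative binomial counts, and add animals until the planned analysis reaches 80% power.

3. Randomize and balance treatment order. Separate sessions by four or five days, or longer if the compound clears slowly. Record at the same time each night and keep the scorer blind to treatment.

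4. Compare compound with saline within animals. Use a count model that accounts for mouse and session order, and report the rate ratio with its confidence interval, alongside the untreated baseline.

5. Examine duration separately from frequency. Arrest lengths are roughly exponential, so the mean of N arrests has a relative standard error near 1/√N. A hundred arrests in a condition would give about 10%.

6. Score wheel running and inactivity as well. A sedated mouse may have fewer arrests simply because it spends less time active, and these measures help distinguish that from a specific effect on cataplexy.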